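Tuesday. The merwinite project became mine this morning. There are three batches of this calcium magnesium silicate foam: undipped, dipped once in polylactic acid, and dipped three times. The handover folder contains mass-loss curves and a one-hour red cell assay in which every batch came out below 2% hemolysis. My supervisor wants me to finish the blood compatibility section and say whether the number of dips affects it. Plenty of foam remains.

What can I claim so far? I can say only that no hemolysis was detected at one hour. Merwinite goes on reacting with the liquid around it, and by the next day one batch could be lysing tens of percent of the cells while another stays low. The mass-loss curves can't settle this, because a scaffold that loses more mass can still lyse fewer cells. Above all, I need a 24-hour reading.

I'll set up separate triplicates of each batch for 1 and 24 hours, with three donors if possible. My starting load will be 90 mg of foam in 0.9 mL of 1% washed erythrocytes in sterile phosphate-buffered saline. That ratio isn't validated, but I'll keep it identical throughout.

Each time gets its own saline negative, water-lysed positive and cell-free foam blanks. If I reused the early controls, I would blame the foam for ordinary cell aging and count shed particles as hemoglobin.

After incubation at 37 °C, I'll pellet the cells and respin the supernatant. A is absorbance at 541 nm minus absorbance at 700 nm, minus the matching blank. Hemolysis (%) is then 100 × (A_sample − A_negative)/(A_positive − A_negative).

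If the overnight negative lyses appreciably, I'll repeat with fresher cells. If every batch nears total lysis, I'll use less foam or stop at 8 hours. I'll also record supernatant pH and leave each foam in dilute lysate for 24 hours, since adsorbing or degrading hemoglobin would make it look protective.

The section will show both times and rank the batches on the later one. I'll note that the limits of 2% for non-hemolytic and 5% for hemolytic come from short tests. Evidence for late lysis is slim, so merwinite may behave differently. Tubes without plasma or fluid exchange probably overstate damage, so a high value would call for follow-up.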